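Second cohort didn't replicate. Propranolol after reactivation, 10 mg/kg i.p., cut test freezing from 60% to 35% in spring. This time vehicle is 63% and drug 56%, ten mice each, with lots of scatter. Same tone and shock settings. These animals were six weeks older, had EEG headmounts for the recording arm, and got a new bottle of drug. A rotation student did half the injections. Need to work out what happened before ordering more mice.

My best bet is that the true effect is smaller than spring suggested. Propranolol's effect on reconsolidation replicates inconsistently, and with ten variable mice per group, drops of 25 and 7 points may not really differ. Fit both cohorts together and look at the treatment by cohort interaction and its confidence interval.

The leading biological explanation is that reactivation failed to destabilize the memory, since age and surgical stress could change learning despite identical settings. Compare acquisition, pre-tone and reactivation freezing between cohorts, although your similar vehicle scores argue against a much stronger memory. Headmounts can also confuse automated scoring, so rescore blind by hand. If they are heavy, watch for mice propping them on the floor or wall, where rest and freezing look alike even by eye. If that's common, measure freezing in mice without headmounts.

Delivery comes next. Plot mice by injector, and check weights, volumes and the delay after reactivation. With so few per person, only a glaring difference will mean much. The bottle is least likely, but confirm that both were racemic propranolol hydrochloride, freshly dissolved and calculated the same way. A clear heart rate drop in a spare mouse would confirm activity.

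If nothing turns up, repeat under spring conditions with one blinded injector, dosing immediately after reactivation. Power for about 15 points, which takes roughly 29 mice per group if your SD is 20. Add headmounts only once the effect holds.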